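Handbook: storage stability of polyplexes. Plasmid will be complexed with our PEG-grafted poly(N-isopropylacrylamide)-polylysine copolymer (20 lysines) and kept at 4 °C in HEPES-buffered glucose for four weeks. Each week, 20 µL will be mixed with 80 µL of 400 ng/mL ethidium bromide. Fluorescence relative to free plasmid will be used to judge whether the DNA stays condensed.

1. Read DNA-free copolymer plus dye at every working concentration, alongside dye alone and free plasmid plus dye. This copolymer can itself dim ethidium by roughly a quarter, so subtracting dye alone may overstate condensation.
2. Compare any shift with the net free-plasmid and residual polyplex signals, because small residuals are easily distorted.
3. If it is negligible against both, keep the dye-only blank. Otherwise, use this workable correction, although better accuracy is unproven: (polyplex − matching polymer blank)/(free plasmid − dye alone).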